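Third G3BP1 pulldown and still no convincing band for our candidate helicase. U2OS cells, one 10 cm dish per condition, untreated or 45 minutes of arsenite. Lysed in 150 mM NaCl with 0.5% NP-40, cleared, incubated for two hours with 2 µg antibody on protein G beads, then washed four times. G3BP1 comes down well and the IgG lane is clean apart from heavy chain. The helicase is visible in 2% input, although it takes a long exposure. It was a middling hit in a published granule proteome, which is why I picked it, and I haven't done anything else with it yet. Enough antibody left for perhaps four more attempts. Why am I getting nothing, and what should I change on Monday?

My best bet is that the helicase, if it is in granules, doesn't bind G3BP1 tightly enough to survive this IP. A granule proteome hit need not be a G3BP1 partner, and a middling one may not be a granule protein at all. On Monday, I'd save the antibody and do immunofluorescence for the helicase, with and without 0.5 mM arsenite for 45 minutes. Costain for TIA1 or eIF3 to mark granules. If the helicase antibody stains poorly, use a tagged version at low expression.

Alongside that, blot equal proportions of total lysate, cleared supernatant and pellet. Granule cores sediment at around 18,000 × g, so a hard clearing spin may be discarding the pool you want. If arsenite moves the helicase into the pellet, clear at only 1,000 × g for 5 minutes next time.

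Sensitivity is the other likely problem. With 2% input barely visible, recovering a respectable 0.2% would give you a blank lane. Use three to five dishes per condition, load the whole eluate and use a more sensitive substrate. If the helicase runs near 50 kDa, switch to a light chain specific secondary.

If it does colocalize, spend two attempts on a scaled-up comparison of native and crosslinked stressed cells. Crosslink with 0.1 to 0.3% formaldehyde for 10 minutes, quench with 125 mM glycine, sonicate briefly and clear gently. Add RNase inhibitor, since the association may run through RNA, and cut to three quick washes. Heat the crosslinked eluate at 95°C for about 20 minutes, and include a matched IgG control. Probe for Caprin1 to confirm that partners survive, and GAPDH to check for nonspecific crosslinking.

If Caprin1 comes down and the helicase still doesn't, stop doing pulldowns and use proximity ligation if you need more evidence of association. If the helicase stays diffuse in cells with clear granules, and knockdown confirms the staining is specific, I'd pick another candidate.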